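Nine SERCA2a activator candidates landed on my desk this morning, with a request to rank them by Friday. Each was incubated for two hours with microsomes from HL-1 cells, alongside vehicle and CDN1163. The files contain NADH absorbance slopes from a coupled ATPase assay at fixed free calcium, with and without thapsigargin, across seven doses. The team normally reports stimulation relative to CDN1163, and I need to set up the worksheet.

I would distrust that reference for caffeine transients in intact cells, where CDN1163 can slow cytosolic calcium clearance and possibly exaggerate the peak. These data are ATP turnover rates in microsomes at fixed calcium, so cellular clearance plays no part. The team's convention is fine.

I'll subtract each thapsigargin rate from its matching total rate, then calculate 100 × (candidate − vehicle) / (CDN1163 − vehicle), stating the reference dose. I'll rank by maximal stimulation, adding EC₅₀ wherever a curve reaches a plateau.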